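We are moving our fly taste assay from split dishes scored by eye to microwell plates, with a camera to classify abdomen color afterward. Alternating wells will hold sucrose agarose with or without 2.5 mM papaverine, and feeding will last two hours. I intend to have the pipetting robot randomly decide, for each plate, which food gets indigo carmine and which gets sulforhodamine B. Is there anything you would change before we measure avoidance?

A camera registers a meal only if its dye is still visible, and papaverine food dims indigo carmine over time. Wherever your robot pairs them, the software may call papaverine feeders unfed and mixed feeders red. You would overestimate avoidance and might reject plates that fed well. Randomizing only dilutes this bias.

Program one assignment for all test plates, with 0.5 mg/mL sulforhodamine B in the papaverine wells and 0.25 mg/mL indigo carmine in the plain wells. Let the robot alternate well positions, and add plates of red versus blue sucrose to measure dye preference.

The loss of color is a qualitative observation, so there is no correction to put in your software. Photograph both dyes in food with and without papaverine, at dispensing and after the full holding and assay time. Also feed each food alone and check the camera's calls by dissection, using the photographs to help tell fading from small meals.

Have the program output (red − blue)/(red + blue + purple), negative for avoidance, alongside the fraction of flies colored. Require at least half to be colored on each plate.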